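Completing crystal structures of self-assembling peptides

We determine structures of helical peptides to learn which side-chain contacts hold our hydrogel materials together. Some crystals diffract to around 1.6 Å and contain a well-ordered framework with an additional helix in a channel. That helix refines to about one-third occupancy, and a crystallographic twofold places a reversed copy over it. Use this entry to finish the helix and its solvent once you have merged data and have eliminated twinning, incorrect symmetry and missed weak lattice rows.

Most people first lower the contour and build into whatever appears. This displays both orientations together, so side chains and waters are easily given to the wrong helix. Work in an artificial ordered supercell instead.

1. Find the smallest clash-free repeat that gives the observed occupancy. Here, triple the axis along which a helix, its reverse and a vacancy can alternate, called a below. Retain the space group, verifying that its operators still generate the framework.
2. Duplicate the framework at one and two original a translations, and place the channel helix once, away from its mates. Use full occupancy throughout, since this arrangement averages to the real crystal.
3. Run REINDEX with (3h, k, l) so the data match the cell. Expect one-third completeness.
4. Give every possible reflection a free-R flag, measured or not, retaining the old assignments. Everything depends on this, because REFMAC5 then substitutes calculated values for missing 2mFo−DFc terms, which pulls the two densities apart. Contour near 1.5σ, equivalent to 0.5σ originally.
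5. Edit the helix and one framework copy in Coot, adding waters and ions. Regenerate the other copies each round and refine with NCS restraints, since no measurement distinguishes them.
6. Validate geometry and rotamers each round, because the model supplies two-thirds of the map terms. Built features look too good and unbuilt ones too faint. Assign difference peaks by chemistry and contacts, since they recur with the original repeat.
7. Return to the measured cell and remove the duplicates, because only that cell was observed. Set the helix and its solvent to 0.33, leaving the framework at 1.0. Run REFMAC5 once against the original data.
8. Inspect R-free and difference density, since the procedure comes from one structure and is untested at lower resolution or other occupancies. Deposit the collapsed model, describe the disorder, and attach the supercell coordinates and map coefficients so others can assess them.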